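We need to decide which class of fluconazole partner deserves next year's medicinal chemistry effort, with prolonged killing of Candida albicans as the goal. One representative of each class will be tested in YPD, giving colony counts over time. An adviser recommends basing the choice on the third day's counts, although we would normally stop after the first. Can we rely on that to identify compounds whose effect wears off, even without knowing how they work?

Yes. At the doses you test, it exposes regrowth within those three days regardless of mechanism, as the arithmetic shows.

Let L(t) be log₁₀ CFU/ml at hour t. The reduction over the whole experiment splits into two terms:

L(0) − L(72) = [L(0) − L(24)] − [L(72) − L(24)].

Your normal assay measures only the first bracket. The second depends on what the survivors do afterwards, and the first does not determine it. Cyclosporin A and brefeldin A, each with fluconazole, have similar first brackets. Cyclosporin cultures then multiply, whereas brefeldin cultures remain at or under the detection limit. Any recovery raises L(72), so with equal inocula, ordering by L(72) accounts for both terms without needing an explanation for either.

Start replicates near 10⁵ CFU/ml and plate washed cells on drug-free agar at the outset and daily through 72 h. Include wide dilutions and 100 µl undiluted. Blank plates then mean fewer than 10 CFU/ml, which need not be sterility. Put the chemistry effort into the class with the lowest L(72), settling any tie below detection by ease of synthesis.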